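A cell biologist would naturally assume that a normal extract means normal signalling. Yet I read that kidney cells lacking Rac1 have too much active RhoA, a regulator of contraction, only in the phase before division. In a mixed culture, the other cells drown it out. I take from this that any subgroup's change counts only in proportion to its share of the sample.

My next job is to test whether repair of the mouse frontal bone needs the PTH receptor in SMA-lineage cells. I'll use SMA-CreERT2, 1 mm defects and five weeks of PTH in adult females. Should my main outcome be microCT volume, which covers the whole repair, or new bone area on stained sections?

The whole repair is a mixed sample too, and its untouched portions will mute the rest. Recombined sites are my cells about to divide, and all other bone is the remaining culture. A scan could persuade me that the receptor doesn't matter when it does.

In parietal defects, about 60% of new bone is dural and this driver barely reaches it, so pooled microCT can overlook a knockout's effect. I can only suspect that frontal bone is similar, and must measure its shares and map recombination in injured reporters. I need no equivalent of synchronizing cells, because my fractions lie in different places. I'll choose sections through the defect centre, trace outer, leading-edge and dural new bone apart, and test genotype wherever the reporter shows recombination.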